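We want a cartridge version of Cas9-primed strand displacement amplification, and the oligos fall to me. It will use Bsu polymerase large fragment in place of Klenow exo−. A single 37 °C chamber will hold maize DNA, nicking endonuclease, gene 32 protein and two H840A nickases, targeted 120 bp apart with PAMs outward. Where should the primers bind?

One chamber means copying DNA that still has proteins attached. Being able to displace a strand doesn't guarantee displacing a protein, and a stalled copy may omit the next primer's landing site.

Klenow seemingly stalls at the far Cas9, leaving only sequence between the sites for the return primer, whose pairing gene 32 protein also weakens. I suspect Bsu will too. Flap-only primers would then fail, and we'd probably blame the cartridge.

I'll borrow the Klenow rule: the flap segment's Tm counts for little, but the 3′ overhang past the R-loop must top 50 °C alone. Since that threshold may shift with the polymerase, I'll keep the nicking tail and 16 flap-binding bases constant, try overhangs of 5, 15, 20 and 25 bases, going longer if none reaches it, and choose by Cas9-dependent specific product.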